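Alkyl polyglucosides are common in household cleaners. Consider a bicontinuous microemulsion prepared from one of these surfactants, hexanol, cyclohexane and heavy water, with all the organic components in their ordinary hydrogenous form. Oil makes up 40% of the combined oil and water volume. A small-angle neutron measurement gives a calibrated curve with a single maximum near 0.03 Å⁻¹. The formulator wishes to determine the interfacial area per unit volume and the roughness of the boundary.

A good fit to I = Kq⁻⁴exp(−q²t²) is insufficient here. The expression assumes one diffuse step, whereas hydrated sugar headgroups probably add film-like scattering that lowers the fitted roughness t and raises the area S/V. This explanation awaits testing by contrast variation.

Obtain the period d and correlation length ξ from a separate Teubner–Strey peak fit. Subtract an independently constrained background, fit the tail, and plot q⁴exp(q²t²)I against q. Require a plateau beyond the peak. A shoulder that withstands plausible changes in background and t invalidates the model and must not be cropped away.

Next calculate S/V = πφ(1−φ)K/Q, with Q = ∫q²I dq and oil fraction φ = 0.4. Evaluate a = (d/2)(S/V)/[φ(1−φ)], for which values well above 6–7 suggest inflation.

Given a plateau, report S/V and t as apparent, and never read a t of 1–2 Å as a sharp boundary. Without one, withhold t and omit S/V or flag it as probably too high. Always report d and ξ, optionally adding the model-dependent estimate S/V ≈ 14φ(1−φ)/d.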